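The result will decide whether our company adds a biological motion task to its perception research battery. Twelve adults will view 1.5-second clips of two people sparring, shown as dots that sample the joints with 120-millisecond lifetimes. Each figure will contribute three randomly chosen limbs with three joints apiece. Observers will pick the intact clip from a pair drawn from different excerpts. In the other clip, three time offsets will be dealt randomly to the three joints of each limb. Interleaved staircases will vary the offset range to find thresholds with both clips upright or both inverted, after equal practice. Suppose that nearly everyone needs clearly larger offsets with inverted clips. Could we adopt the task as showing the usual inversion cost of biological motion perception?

Each threshold is the amount of timing disruption someone needs to tell an intact clip from an altered one. To read a higher inverted threshold as the usual cost, you need the difference to come from how people see upright bodies moving.

One concern is that observers could use a simple cue, such as nearby dots moving less coherently or a limb seeming to stretch once its joints are out of step. Those cues may well exist, but turning the display over preserves every distance, speed and relative timing. Someone relying only on them should have about the same threshold in both orientations. They could dilute an inversion cost, but would not plausibly create the one you describe.

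Observers might also judge single dots or compare the clips from memory. However, a time offset leaves each joint following its natural path, with its natural accelerations, so the useful information lies in relations among joints. Short lifetimes and random limb selection discourage tracking a favourite dot, and different excerpts prevent direct matching. People could succeed by judging individual limbs without assembling a whole fighter, but that would matter only for a claim about whole-body or social processing. An upright advantage in seeing how limbs move is still a biological motion inversion effect.

Finally, the difference could reflect learning, fatigue or chance. Equal practice and interleaved staircases spread the first two across orientations, and choosing between two clips of the same orientation removes any general preference for calling upright clips natural. Twelve people are enough for a consistent within-person effect. If eleven went the same way, chance alone would produce a split at least that uneven less than one time in a hundred.

Yes, with that result you could adopt the task as showing the usual inversion cost of biological motion perception. I am quite confident in that reading, and you can go ahead as planned.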